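A microscopist dehydrating frozen sections for laser capture expects to lose fluorescent labels. Free fluorescent proteins do disappear, probably through damaged membranes, but those joined to proteins threaded repeatedly through the membrane remain visible.

A coral biologist likewise expects formalin to make viability dyes useless. Yet symbiotic algae that were alive when fixed reportedly still keep out trypan blue, for unknown reasons. In both fields, the measured feature is tougher than the specimen.

**Worked case**

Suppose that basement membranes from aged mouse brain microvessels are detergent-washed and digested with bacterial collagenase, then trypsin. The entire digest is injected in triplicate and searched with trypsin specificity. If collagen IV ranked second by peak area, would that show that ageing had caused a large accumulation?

The inference assumes that digestion normally hides collagen IV, so that only an excess could show. But collagenase, like dehydration or fixation, may spare what is read, here probably the resistant NC1 end domains. An expectation set too low would turn a normal signal into a disease finding.

In human retinal vessels, collagen IV is ordinarily a leading component after this treatment, at roughly 13–21% of matrix peak area. Mouse brain may behave similarly, so rank alone establishes no accumulation. Process young vessels identically, confirm complete dissolution, and check whether α1 is about twice α2. Then compare collagen IV's share of matrix peak area between ages, claiming a relative increase only if it exceeds the variation among animals.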